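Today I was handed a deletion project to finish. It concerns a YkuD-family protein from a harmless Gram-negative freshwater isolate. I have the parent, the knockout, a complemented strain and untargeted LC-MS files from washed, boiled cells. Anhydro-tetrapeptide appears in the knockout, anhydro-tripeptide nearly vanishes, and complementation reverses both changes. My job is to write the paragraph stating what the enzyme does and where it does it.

My first thought is a cytoplasmic L,D-carboxypeptidase, with substrate up and product down. But these molecules used to be wall. If I have lost a periplasmic L,D-transpeptidase, the wall will shed fewer tripeptides even though trimming works normally. Complementation would rescue either defect, and boiling mixes the compartments. The vanishing tripeptide actually sends me toward the wall, which could keep supplying it in a carboxypeptidase mutant.

I will start with the existing files and integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without trimming, Mpl uses tetrapeptide, so the former should become abundant as the latter drops. With a transpeptidase missing, I expect no such buildup.

Next I need muramidase digests of sacculi. Losing 3-3 cross-links, tripeptide stems and glycine-exchanged stems would indicate a transpeptidase, as would weaker side-wall labeling with fluorescent D-amino acids. A carboxypeptidase knockout should keep its labeling and may have more 3-3 links despite less cross-linking overall. I will calculate that total from molar percentages as dimers + 2 × trimers + 3 × tetramers.

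Then I will delete ampG in parent and knockout and analyze both cells and supernatant. With import blocked, a cytoplasmic enzyme should no longer affect anhydro-tetrapeptide, and the tetrapeptide precursor should sink below the pentapeptide one, though perhaps not to zero. If the fragments still differ, the protein probably acts before import.

Lastly, I will check location by signal-peptide prediction and a fluorescent fusion, verifying that the fusion is intact and functional. I will also assay purified protein beside a known carboxypeptidase. That activity should turn disaccharide-tetrapeptide into tripeptide and spare pentapeptide.

These expectations come from little replication in a single species. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that refuses tetrapeptides could change them, so I want the tests to agree. For now, my paragraph will say that the gene affects the tetrapeptide-to-tripeptide balance of turnover products, with reaction and compartment unresolved.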